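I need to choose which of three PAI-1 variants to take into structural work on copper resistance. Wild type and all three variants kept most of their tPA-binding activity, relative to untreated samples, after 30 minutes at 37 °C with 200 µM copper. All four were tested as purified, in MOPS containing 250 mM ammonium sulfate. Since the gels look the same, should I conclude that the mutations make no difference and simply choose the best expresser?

Repeat the challenge at 100 mM ammonium sulfate before choosing, lowering the salt only as you take the proteins off ice. Your buffer protects even wild type, pushing its copper midpoint from roughly 150 µM to beyond 1000 µM, so resistant variants would not stand out. These estimates are tentative, so first confirm that wild type responds. Then measure each protein's half-life with and without copper, since mutations can alter baseline stability. Convert these using k = ln 2/half-life, and favour the variant whose inactivation rate rises least when copper is added.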